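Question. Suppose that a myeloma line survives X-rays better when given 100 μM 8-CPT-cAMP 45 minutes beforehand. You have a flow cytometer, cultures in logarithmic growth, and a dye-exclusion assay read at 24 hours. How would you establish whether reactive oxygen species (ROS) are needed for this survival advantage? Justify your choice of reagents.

Model answer. Showing that something is needed usually means suppressing it chemically and watching the outcome. This fails whenever the chemical moves the same outcome by other means. For example, ivermectin is used to silence engineered neurons, but at high doses it reduces sleep in control mice too, making the neurons appear to promote sleep.

My suppressor would be an antioxidant, and any death it provoked would make ROS appear to promote survival. There is a specific reason to fear this. N-acetylcysteine and 8-CPT-cAMP, each tolerated alone, jointly cause apoptosis in B-cell precursor leukemia cells, seemingly for reasons other than scavenging. Myeloma cells may or may not share the response.

I would therefore choose ascorbate, at 100 μM for an hour before the agonist. I would test vehicle, agonist, ascorbate and both, with and without X-rays, and examine the unirradiated combination first. Clear excess death there would mean choosing another scavenger, however harmless ascorbate looked alone. Otherwise, a fall in both measured ROS and protection would support dependence, which I would confirm with a second compatible scavenger.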